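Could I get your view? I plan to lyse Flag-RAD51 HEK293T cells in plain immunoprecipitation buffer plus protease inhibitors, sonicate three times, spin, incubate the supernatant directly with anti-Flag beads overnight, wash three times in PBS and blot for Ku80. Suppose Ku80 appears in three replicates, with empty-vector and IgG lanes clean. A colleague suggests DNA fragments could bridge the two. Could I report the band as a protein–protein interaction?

Let's imagine we report the interaction and it later proves wrong, despite three clean replicates. What could our controls have missed? Empty vector and IgG tell us that Ku80 needs Flag-RAD51 to reach the beads. But neither pulls down RAD51's cargo, so both stay clean whether Ku80 is touching RAD51 or sitting further along the same piece of DNA.

Working backwards, we reach sonication. It shears chromatin into fragments of roughly hundreds to thousands of base pairs, which stay in the supernatant. Overexpressed RAD51 binds DNA, and Ku is very abundant and binds double-stranded ends with roughly nanomolar affinity or better. We have therefore made a huge supply of Ku's preferred substrate and allowed it all night to load. Nothing in the protocol deliberately removes DNA, and PBS washes won't dislodge Ku. Only a small fraction of the Ku needs to come along to give a band, so bridging could easily explain the whole signal.

So we can't yet report a protein–protein interaction, only that Ku80 co-precipitates with Flag-RAD51. Let's split one lysate into untreated, Benzonase-treated (with about 2 mM magnesium and no excess EDTA) and ethidium bromide-treated (about 50–100 µg/mL, including the washes) portions. We should confirm digestion and compare Ku80 against recovered Flag-RAD51. I'd expect the band to weaken substantially or vanish, as your colleague's explanation predicts. If it survives both treatments, we can report a DNA-independent association, though direct binding would still need purified proteins.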